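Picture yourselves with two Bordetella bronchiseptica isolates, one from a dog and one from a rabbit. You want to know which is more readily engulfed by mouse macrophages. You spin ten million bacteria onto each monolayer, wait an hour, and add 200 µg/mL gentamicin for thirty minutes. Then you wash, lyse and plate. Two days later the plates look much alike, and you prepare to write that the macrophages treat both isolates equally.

Before you write that, ask where those colonies came from. With this species, intracellular recovery can be just 0.01% of input, or a thousand bacteria here. Even a 99.9% kill leaves ten thousand alive outside, enough to make a twofold difference look like 1.1-fold. Washing helps, but attached bacteria stay behind.

So begin at 1 mg/mL for thirty minutes at 37 °C, ten times the familiar enteric dose. The evidence for that figure is narrow, so test both isolates. Put the full inoculum in medium without macrophages at 0.25, 0.5, 1 and 2 mg/mL. After thirty minutes, wash away the drug and plate everything. You want the lowest dose that repeatedly gives empty plates.

Next, skip the spin. Forced contact speeds up cytotoxic damage, and a leaky macrophage lets gentamicin reach the bacteria you meant to count. Just before lysis, measure lactate dehydrogenase in the medium. If it exceeds the uninfected level, use fewer bacteria or a shorter infection. Now compare your isolates, and confirm any difference with microscopy that separates inside from outside.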